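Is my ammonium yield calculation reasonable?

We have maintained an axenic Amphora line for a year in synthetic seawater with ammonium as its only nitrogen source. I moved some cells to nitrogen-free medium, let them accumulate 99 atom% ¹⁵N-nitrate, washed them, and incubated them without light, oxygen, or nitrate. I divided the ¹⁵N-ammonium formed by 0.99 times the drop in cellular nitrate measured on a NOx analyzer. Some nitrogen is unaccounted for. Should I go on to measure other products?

A NOx analyzer responds to nitrate of either isotope, while a ¹⁵N product assay follows just the labeled portion. Comparing the two therefore requires the right enrichment for the nitrate being consumed. People get into trouble when their cells already contain ordinary nitrate before loading. Starvation may not clear it, and its unlabeled products then look like lost nitrogen.

Your cells had no such reserve. They spent a year on ammonium in synthetic medium, with no nitrifiers present to make nitrate from it. Their store came from your tracer, so 0.99 is the appropriate factor and your calculation stands, assuming you subtracted the starting ¹⁵N-ammonium.

So yes, go ahead. First make sure that the shortfall exceeds your replicate scatter and that an ammonium spike is recovered from your medium. Then measure labeled nitrite, check the medium for leaked nitrate, and look for a gain in organic ¹⁵N over the incubation. Express each against the same nitrate loss and add it to the ammonium yield to see how much is explained.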